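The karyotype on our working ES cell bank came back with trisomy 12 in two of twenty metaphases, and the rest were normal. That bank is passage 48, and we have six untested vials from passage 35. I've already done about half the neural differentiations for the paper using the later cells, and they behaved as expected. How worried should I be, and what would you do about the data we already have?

Take it seriously, but your data are probably usable. Two matching trisomic metaphases count as a clone, and trisomy 12 gives ES cells a growth advantage, so it can take over within several passages. Normal differentiation doesn't exclude it.

I'd stop using the passage 48 bank and thaw one passage 35 vial. Request a karyotype, chromosome 12 FISH on about 200 nuclei, and a 20q11.21 copy number assay, and rebank while you wait. If it is also mosaic, try another vial, then obtain fresh stock or subclone.

Finish the differentiations with verified cells and repeat the key experiments, ideally three times, especially any measuring proliferation, survival or differentiation efficiency. Test leftover DNA or fixed cells from earlier runs, since their trisomic fraction may be higher. If the results agree, keep both sets, identify them by bank and report the mosaicism.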